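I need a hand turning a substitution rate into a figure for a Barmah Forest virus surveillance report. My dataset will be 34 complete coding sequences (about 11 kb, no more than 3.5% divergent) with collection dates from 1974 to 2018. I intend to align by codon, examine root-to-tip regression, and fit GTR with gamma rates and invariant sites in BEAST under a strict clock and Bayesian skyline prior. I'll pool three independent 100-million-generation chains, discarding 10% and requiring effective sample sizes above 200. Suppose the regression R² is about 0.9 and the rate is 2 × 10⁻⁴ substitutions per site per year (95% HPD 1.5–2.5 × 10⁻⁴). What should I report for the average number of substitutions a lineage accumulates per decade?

The conversion multiplies the per-site rate by sequence length and elapsed time. It requires a rate that is measurable over the sampling period and that applies to the whole alignment. Tip dating was developed for rapidly evolving populations such as RNA viruses, and this dataset fits: 44 years at the stated rate gives roughly 100 substitutions along a lineage, while a maximum divergence of 3.5% leaves little saturation for the model to correct.

The strict clock could mislead if lineages evolved at substantially different speeds, which is conceivable for a virus moving among mosquitoes and vertebrate hosts. However, an R² near 0.9 suggests broadly clock-like accumulation, even though shared ancestry means it is not a formal test. Rate variation would have to shift the mean by about a quarter to move it outside the stated interval. Modest variation among branches is more likely to widen the interval than to shift the average that far.

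Gamma rates and invariant sites require no further adjustment, because the reported rate is already averaged over all sites, including the invariant ones. The calculation is therefore 2 × 10⁻⁴ × 11,000 × 10 = 22, with limits of 16.5 and 27.5.

The report can state that a lineage accumulates on average about 22 nucleotide substitutions per decade across the coding sequence (95% HPD approximately 17 to 28), equivalent to 0.2% of sites. That interval describes uncertainty in the average, so individual lineages can fall outside it in a given decade.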